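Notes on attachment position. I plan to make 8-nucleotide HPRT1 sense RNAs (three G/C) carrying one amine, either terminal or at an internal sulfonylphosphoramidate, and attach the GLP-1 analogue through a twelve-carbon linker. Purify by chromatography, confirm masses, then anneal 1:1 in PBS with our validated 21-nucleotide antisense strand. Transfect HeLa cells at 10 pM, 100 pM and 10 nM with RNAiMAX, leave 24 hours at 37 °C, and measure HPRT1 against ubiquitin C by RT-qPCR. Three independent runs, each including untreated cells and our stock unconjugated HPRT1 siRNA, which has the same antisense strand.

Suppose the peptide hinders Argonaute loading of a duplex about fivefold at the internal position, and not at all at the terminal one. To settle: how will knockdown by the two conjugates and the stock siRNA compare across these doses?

Let's start with what reaches Argonaute. We might worry that the peptide or sulfonylphosphoramidate loosens pairing, but one such modification probably costs only a few degrees, which a full-length duplex tolerates easily.

Our duplex, though, has just eight base pairs, five of them A–U. As a rough estimate, that gives a dissociation constant around micromolar at 37 °C, while our top dose is 10 nM. We may get pairing in a cool, concentrated annealing tube, and RNAiMAX may package both strands together, but once diluted in the cytosol they should separate within seconds. The peptide leaves with the sense strand, so both preparations effectively deliver the same single antisense strand, which loads poorly and is readily degraded.

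We should therefore expect the two conjugates to look alike, with little or no knockdown at 10 and 100 pM and at most partial knockdown at 10 nM. The stock siRNA should give its usual dose response, with strong knockdown at 10 nM. The fivefold positional penalty will be hidden. To see it, we should remake both conjugates on 19–21-nucleotide sense strands, confirm that they melt well above 37 °C, and include antisense alone in the transfection.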